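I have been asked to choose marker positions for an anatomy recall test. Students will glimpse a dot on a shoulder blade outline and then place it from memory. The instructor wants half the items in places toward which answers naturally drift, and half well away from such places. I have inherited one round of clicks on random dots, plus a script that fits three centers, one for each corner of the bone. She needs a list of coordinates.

My "well away" items could land on attractors that this script misses, since it assumes three. I need the whole density, including the edges. I'll launch about 500 random dots and relay each answer to a fresh student for around 20 rounds, or longer until the map stabilizes. I'll match the test's exposure, because viewing time changes the map. Then I'll smooth the endpoints at 0.025 of image size and confirm that neighboring errors point together. I'll choose coordinates from highs and lows that persist across split halves and different smoothing widths.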